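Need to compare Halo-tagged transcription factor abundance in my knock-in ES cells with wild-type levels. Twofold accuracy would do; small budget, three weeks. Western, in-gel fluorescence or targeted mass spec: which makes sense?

Use a Western with an antibody against the transcription factor itself, whose epitope is away from the tagged end. Even a polyclonal against that terminal peptide may lose binding once Halo is attached, making the knock-in look low or absent. In-gel Halo fluorescence can't see the wild-type protein, and targeted mass spec is only worth the cost and setup if no antibody works.

Run twofold dilutions of both lines, roughly 40 down to 5 µg, from three independent harvests. Lyse whole cells in SDS and sonicate to recover chromatin-bound protein, normalise to total protein, and see which dilutions match. Culture the lines identically, since differentiation can shift transcription factor levels.

Halo adds 33 kDa and may reduce transfer, so use wet transfer and stain the gel afterwards to check. If the knock-in is heterozygous, you can also compare tagged and untagged bands within one lane.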